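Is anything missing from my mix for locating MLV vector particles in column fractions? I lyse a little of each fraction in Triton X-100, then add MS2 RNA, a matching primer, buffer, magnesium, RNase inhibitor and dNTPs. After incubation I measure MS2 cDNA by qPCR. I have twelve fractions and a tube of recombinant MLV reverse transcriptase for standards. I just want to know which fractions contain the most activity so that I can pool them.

Your mix is fine for this job. Buffer and dNTPs fall short when MLV particles are gently permeabilized with melittin and must copy their own RNA inside the core. That reaction, at least in the buffer where it has been characterized, needs IP6 and millimolar ribonucleotide, such as 6.7 mM ATP or CTP.

You, however, are lysing with detergent and supplying MS2 RNA. Released enzyme copying an added template needs neither ribonucleotides nor IP6, so follow the ordinary procedure.

1. Lyse the same volume of every fraction for the same time. Include some of the column load so that you can estimate recovery.

2. Dilute the lysates in assay buffer. Prepare at least two dilutions of each, since salt and detergent carried into the reaction can inhibit it.

3. Make a tenfold dilution series of the recombinant enzyme in a matching buffer.

4. Dispense one master mix containing template, primer, magnesium, RNase inhibitor and dNTPs. Add samples and standards in duplicate or triplicate.

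5. Include a blank with column buffer in place of lysate, and a control without MS2 RNA. These reveal background activity and contaminating DNA.

6. Incubate all wells together for your usual time, heat-inactivate the reverse transcriptase and run the qPCR. If you use a dye, inspect the melting curves for a single product.

7. Plot Cq against the logarithm of standard activity. Read each sample from the linear range and multiply by its dilution factor.

8. Check that the two dilutions agree after correction. If the more concentrated one reads low, dilute further and repeat.

Finally, multiply activity per microliter by each fraction's volume, plot the elution profile and pool the peak where you expect particles to emerge. These values measure enzyme activity, so titer the pool on cells if you also need transducing units.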